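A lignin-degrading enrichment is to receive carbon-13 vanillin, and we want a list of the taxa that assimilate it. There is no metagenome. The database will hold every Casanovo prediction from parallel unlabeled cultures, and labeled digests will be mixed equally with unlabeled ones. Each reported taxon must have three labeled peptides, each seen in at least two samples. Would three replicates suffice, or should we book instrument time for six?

The familiar concern, that de novo sequencing fails on heavily labeled peptides, does not arise because the predictions come from unlabeled cultures.

More important is that candidates are being added freely while the thing they all need stays fixed. An addition meant to help can then displace what was wanted. Pharmacologists meet this when a second substrate, expected to speed a drug's export from cells, slows it instead, possibly by occupying the transporter's inner face.

In this search, each spectrum has one top assignment. Incorrect predictions of the same mass were fitted to these peptides' fragments and can outscore the true sequences. A real vanillin consumer may then fall below three peptides. Extra replicates would face the same rivals, and deleting bad matches afterward would not restore good ones.

Settle the database before buying more runs. Measure three replicates, keep only predictions scoring above 0.99, and search at a 1% false discovery rate. Removing competitors can yield more correct labeled peptides even though some true predictions are cut. Redo the full search at several cutoffs, since merely trimming an old hit list conceals the gains. Choose the cutoff giving the most replicated labeled peptides from plausible organisms, and use those counts to judge whether further replicates are needed.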